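I could easily have blamed poor culturing for the transposon problem I've been reading about. Bacteria carrying a mobile DNA element and its hyperactive mobilising enzyme can dwindle away before anyone induces them. Probably enough enzyme escapes repression to wreck the plasmid or essential genes.

Plant cells show a happier version. Their inducible auxin-making gene can leak enough to boost growth unprompted, so that adding inducer seems useless or even harmful. Either way, the treatment seems to begin before the experimenter starts it.

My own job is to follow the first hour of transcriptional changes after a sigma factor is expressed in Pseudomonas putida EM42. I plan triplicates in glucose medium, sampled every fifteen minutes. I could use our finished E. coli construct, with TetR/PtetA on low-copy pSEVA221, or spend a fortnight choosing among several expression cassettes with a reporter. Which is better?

My time zero must be untouched by a gene that is already present, and early expression would erase that contrast. Like the transposon enzyme or the auxin gene, my sigma factor could act throughout preculture. Its real targets would then look unresponsive.

I'll spend the fortnight. This Tet cassette, well controlled in E. coli, can show essentially no induction in EM42 derivatives because it is already on. That is unexplained, and other groups' mixed results include good Tet switches, so I must test ours. I'll put GFP in each exact cassette and backbone, and run cytometry at zero, one and two hours with and without inducer (0.5 µM anhydrotetracycline for Tet). I'll keep one whose uninduced peak lies near empty vector and well below its induced peak.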